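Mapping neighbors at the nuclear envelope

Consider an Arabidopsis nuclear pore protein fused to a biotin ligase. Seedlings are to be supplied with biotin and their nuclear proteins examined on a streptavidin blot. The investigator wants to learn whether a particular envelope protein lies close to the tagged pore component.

A weak band cannot exclude the candidate. In isolated Dictyostelium centrosomes, γ-tubulin stays faint even when fused to BirA*, yet strongly labels its neighbor CDK5RAP2. Plant proteins need their own test. If the candidate is faint, attach the same ligase to it and blot both lines beside a ligase-only control, identifying both proteins with antibodies. However pale the new fusion is, accept proximity when it localizes properly and labels the pore protein above background in a separate band. If it labels only other proteins, leave the question open and use another technique.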